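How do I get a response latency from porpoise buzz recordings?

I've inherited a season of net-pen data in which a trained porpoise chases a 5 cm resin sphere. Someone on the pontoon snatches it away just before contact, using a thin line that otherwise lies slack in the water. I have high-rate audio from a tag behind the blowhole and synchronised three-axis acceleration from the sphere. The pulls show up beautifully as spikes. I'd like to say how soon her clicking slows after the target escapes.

A sphere on a slack line registers acceleration before its echo changes appreciably. The line first comes taut and swings the tie point round, which can take about 100 ms. The response takes a similar time, so counting from your spikes could roughly double the answer. Integrating them is unreliable too, as tilt mixes in gravity. Get time zero from the tag instead.

1. Filter the audio to 100–250 kHz, compute the Hilbert envelope, and extract a stretch after every click. Draw each in decibels as a column at its click time, one inter-click interval wide. Scale the vertical axis as range = sound speed × echo delay / 2.

2. Retain runs where the sphere outpaces her, typically above 1 m/s, so that its trace makes a crisp V. Drop slow or hidden turns.

3. Pick the apex of that V as time zero. This is the choice that matters most. Picking by hand can be good to about 10 ms, and being one buzz click out costs only about 2.5 ms.

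4. Quantify each pull by removing gravity and taking root-mean-square acceleration for 500 ms after the first transient. Strong pulls tend to hasten large responses, so your conclusion will apply to fast escapes.

5. In 50 ms bins spanning 500 ms either side of zero, calculate the share of interval changes that are positive.

6. Make 1,000 random trial pairings, placing a false zero in one buzz at the other's delay from buzz start to apex. Recalculate the shares to estimate chance. The earliest bin after zero to exceed it is your latency.

Her missing the early motion is only an inference, so measure your own spike-to-apex lead and verify that echo level and slope barely shift through it. Don't simply subtract 100 ms. The apex also slightly follows the first real displacement, so if turns look rounded or responses come at or before zero, report latency from the first slope change as well.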